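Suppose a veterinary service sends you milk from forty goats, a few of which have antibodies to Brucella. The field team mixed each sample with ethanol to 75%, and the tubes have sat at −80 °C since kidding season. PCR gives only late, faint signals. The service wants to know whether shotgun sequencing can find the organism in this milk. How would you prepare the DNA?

Most of you would extract everything, fearing that ethanol-damaged bacteria would lose their DNA during host depletion. You would then sequence almost nothing but goat. Depletion can still work after ethanol, even at a few dozen bacteria per mL, so start there. Pellet 4 mL at 16,000 × g, drain thoroughly, resuspend in 200 µL of PBS, and run HostZERO, depleting before bead beating. The evidence is narrow, so check on split samples that target reads per million rise and clearly exceed those in negative milk. Sequence kit blanks too, because reagent DNA can masquerade as enriched Pseudomonadaceae.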